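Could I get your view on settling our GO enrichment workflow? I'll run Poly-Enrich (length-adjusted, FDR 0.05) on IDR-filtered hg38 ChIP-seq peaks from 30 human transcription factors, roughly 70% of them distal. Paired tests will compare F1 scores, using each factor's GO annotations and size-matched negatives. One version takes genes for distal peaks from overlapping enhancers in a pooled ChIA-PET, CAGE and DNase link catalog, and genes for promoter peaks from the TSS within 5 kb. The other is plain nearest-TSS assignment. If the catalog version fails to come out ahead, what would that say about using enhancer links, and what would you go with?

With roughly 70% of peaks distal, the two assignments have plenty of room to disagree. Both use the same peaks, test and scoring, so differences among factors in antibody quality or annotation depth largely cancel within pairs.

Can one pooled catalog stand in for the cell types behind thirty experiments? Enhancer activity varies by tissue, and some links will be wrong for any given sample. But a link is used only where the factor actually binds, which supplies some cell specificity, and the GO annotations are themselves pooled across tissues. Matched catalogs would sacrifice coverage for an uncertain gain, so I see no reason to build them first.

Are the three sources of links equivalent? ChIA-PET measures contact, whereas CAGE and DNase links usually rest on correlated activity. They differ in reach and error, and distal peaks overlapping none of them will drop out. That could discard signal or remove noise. Does using the catalog require losing them? It does not, and a missing link may only mean that nobody assayed that enhancer in the right cells. Nearest-TSS assignment keeps all of those peaks, so although the two versions start from the same input, they differ both in where peaks are sent and in how many reach the test. With 70% of peaks distal, the loss could be large. Length adjustment cannot restore discarded signal, so there is a risk that better targeting is cancelled by lower sensitivity.

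A tie or loss would therefore not show that the links are unhelpful. To isolate their contribution, both versions need to keep every peak and differ only where the catalog supplies a target. That takes no new data.

I would make the catalog version a hybrid. Keep the 5 kb promoter rule, use links wherever they exist, send every other distal peak to its nearest TSS, and recalculate the assigned lengths. Compare that with plain nearest-TSS across the same thirty factors, and adopt it if it comes out ahead.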